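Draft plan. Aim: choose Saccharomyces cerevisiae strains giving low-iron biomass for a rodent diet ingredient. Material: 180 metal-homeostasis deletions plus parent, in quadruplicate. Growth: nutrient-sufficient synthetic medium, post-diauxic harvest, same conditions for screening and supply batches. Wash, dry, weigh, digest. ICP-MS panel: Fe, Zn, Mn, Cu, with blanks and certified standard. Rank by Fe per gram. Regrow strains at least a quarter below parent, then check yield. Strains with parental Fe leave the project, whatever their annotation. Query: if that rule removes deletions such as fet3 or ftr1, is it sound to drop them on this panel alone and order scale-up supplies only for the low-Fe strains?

Fet3 and Ftr1 form the high-affinity iron uptake system, so discarding their deletions can look like losing the best candidates. When enough iron is available, however, lower-affinity uptake through routes such as Fet4 can compensate. Parental iron content in these mutants would be biologically credible and would not by itself suggest a failed screen.

Such cells might still have an activated iron starvation response, altered iron distribution or changes in metals outside the panel. Those possibilities would matter if the aim were to assign gene function. Here the selection criterion is total iron per gram, which ICP-MS measures directly, and none of them would turn biomass with parental iron into a low-iron ingredient.

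The mutants might also fall below the parent under iron limitation or at an earlier harvest. Since screening and supply batches share the same medium and harvest stage, a phenotype confined to other conditions would not help production. Contamination or analytical bias could obscure a real reduction, but washing, blanks and a certified standard make that risk small, and any iron that stays bound to washed cells would enter the diet anyway. Quadruplicates should make it uncommon for a substantially lower strain to appear parental, while regrowth and the yield check remove chance hits and poor producers.

The rule is very likely sound for this purpose. Drop fet3, ftr1 or any other deletion that shows parental iron, and order scale-up supplies only for the low-iron strains that pass the planned regrowth and yield check.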